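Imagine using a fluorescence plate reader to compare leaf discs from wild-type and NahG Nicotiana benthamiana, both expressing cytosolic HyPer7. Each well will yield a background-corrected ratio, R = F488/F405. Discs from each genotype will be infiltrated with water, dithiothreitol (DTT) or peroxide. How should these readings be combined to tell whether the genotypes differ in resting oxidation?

The ratio rises as the sensor oxidises. Write m for the low reference and M for the high one. The usual index is

I = 100 × (R − m)/(M − m).

Its dependence on the low reference is

dI/dm = 100 × (R − M)/(M − m)².

This is negative whenever R is below M, so an inflated m always lowers the reported oxidation. Once m exceeds R, while staying below M, the index turns negative.

Setting m to the DTT reading assumes that DTT reduces the sensor. It does in wild type, but in NahG cytosol it raises the ratio within three minutes, whatever instrument reads it. Two genotypes with identical R can therefore receive quite different indices.

It follows that m is acceptable only where matched samples from several plants give a clearly lower ratio with 10 mM DTT than with water at three minutes. NahG cytosol does not meet that condition.

The quantity Q = R/(mean wild-type mock R) contains no m and cannot inherit its error. Calculate Q for the water-treated discs of both genotypes, and compare those values.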